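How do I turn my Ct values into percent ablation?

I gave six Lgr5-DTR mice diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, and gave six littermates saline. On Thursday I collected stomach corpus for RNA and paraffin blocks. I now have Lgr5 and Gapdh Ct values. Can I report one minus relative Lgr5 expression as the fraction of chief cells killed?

That calculation could report no killing in mice that have lost nearly every chief cell. Surviving gland and isthmus cells apparently upregulate Lgr5 enough to erase the drop, which also confounds in situ hybridization.

Stain your blocks for the chief cell marker gastric intrinsic factor (GIF) instead. Using vertically cut glands from matched regions, report 1 − (GIF+ cells per gland ÷ saline mean) for each mouse. Near-complete basal loss indicates success, even with unchanged Lgr5. Evidence is limited and labs differ, so check your Ct results against those counts.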